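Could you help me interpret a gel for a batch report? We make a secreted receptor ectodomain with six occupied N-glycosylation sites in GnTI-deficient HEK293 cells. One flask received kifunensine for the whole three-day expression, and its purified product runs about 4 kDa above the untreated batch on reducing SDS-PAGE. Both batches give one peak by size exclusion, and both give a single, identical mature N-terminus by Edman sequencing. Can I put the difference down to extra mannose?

Yes, that is the right reading. It becomes unsafe when a protein sheds its signal sequence slowly, as EDEM1 does. Long kifunensine exposure might then favor the uncleaved form, whose extra 2–4 kDa looks much like untrimmed sugar on a gel. Your two batches begin at the same mature residue, so neither carries a signal sequence, and you can proceed normally.

1. Work out the expected change. GnTI-deficient cells leave mostly five mannoses on each glycan, whereas kifunensine preserves mostly nine. Six sites × four mannoses × 162 Da comes to about 3.9 kDa.
2. Measure the gap with equal amounts of the two batches in neighboring lanes, beside a ladder. Quote it as an apparent mass, since glycoproteins do not migrate exactly like the standards.
3. Write that the treated product runs about 4 kDa higher, consistent with retained mannose, and cite the matching N-termini alongside the gel.

You do not need membrane fractionation or any further work on signal cleavage for this report.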